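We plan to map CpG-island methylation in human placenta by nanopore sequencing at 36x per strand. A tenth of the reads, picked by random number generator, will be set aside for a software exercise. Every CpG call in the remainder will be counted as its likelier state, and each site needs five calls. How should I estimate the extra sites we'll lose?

Removing data ahead of a minimum count can hit one class hard, if removal depends on a property that class lacks. Neuroscientists meet this when they identify silenced synapses by a fluorescent marker and miss those too faint to see. Likewise, dropping the least-confident tenth of nanopore calls can cost about a tenth of island sites at your depth, apparently mostly unmethylated ones, and such losses must be counted by context.

That requires removal to depend on the signal, however. Your random numbers know nothing about sequence or methylation, and you count every remaining call.

Ordinary random thinning is therefore right. Take your expected coverage distribution, retain each read with probability 0.9, and calculate the increase in sites below five calls. At 36x, expect well under 1%.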